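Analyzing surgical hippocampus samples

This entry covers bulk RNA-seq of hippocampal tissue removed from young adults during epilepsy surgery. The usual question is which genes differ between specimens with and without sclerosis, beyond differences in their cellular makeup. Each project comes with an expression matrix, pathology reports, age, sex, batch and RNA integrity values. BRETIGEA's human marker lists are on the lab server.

1. Treat each cell type as a candidate, because an estimator produces numbers even from unrelated genes. In aged cortex, BRETIGEA's oligodendrocyte progenitor (OPC) markers agree so poorly that the default is to keep only neurons, astrocytes, microglia, oligodendrocytes and endothelial cells. That default is not established for young hippocampus, so steps 2 and 3 must decide.

2. Correlate every pair among a type's 100 highest-ranked markers across specimens, and record the median Pearson coefficient. Genes tracking one population should rise and fall together. As informal benchmarks, 0.1, typical of cortical OPCs, argues for removal, and 0.4 or more supports use.

3. Recalculate abundance 100 times, each time randomly picking 50 of the 500 highest-ranked markers, or 25 of 250 for OPCs. Correlate the repeats, since a meaningful estimate should survive a change of markers. Remove types that are both incoherent and unstable. Nested lists flatter stability, and a score naturally resembles the genes it was built from, so neither offers a shortcut.

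4. Produce final estimates for the accepted types with BRETIGEA's SVD scoring. Digital sorting is an alternative, with markers summarized by their linear-scale median so that extreme genes do not dominate.

5. Model expression on sclerosis status, batch, RNA integrity, age, sex and the accepted estimates. Start from values with no earlier covariate correction, to avoid adjusting twice. When fractions total one, leave one out as the reference, since the others determine it.

6. Compare the estimates with pathology to catch errors. Sclerotic specimens should generally score lower for neurons and higher for astrocytes, although scores cannot give absolute cell loss.

7. Repeat the fit without cell terms to see which findings depend on them. Neuron loss can mimic reduced neuronal expression and mask real increases.

8. Report hits as tissue-level changes. Locating them in one population takes additional work, such as sclerosis-by-abundance interactions on unlogged expression, followed by independent replication.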